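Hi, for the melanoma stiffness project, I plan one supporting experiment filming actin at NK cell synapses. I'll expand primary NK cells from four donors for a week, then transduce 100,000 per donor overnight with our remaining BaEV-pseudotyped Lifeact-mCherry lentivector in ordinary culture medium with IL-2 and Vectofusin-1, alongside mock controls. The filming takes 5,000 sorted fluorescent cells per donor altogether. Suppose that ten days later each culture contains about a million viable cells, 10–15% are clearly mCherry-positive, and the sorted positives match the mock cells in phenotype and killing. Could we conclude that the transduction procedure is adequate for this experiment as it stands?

The procedure has to give you enough labelled cells that still behave like NK cells. A million viable cells at 10–15% positive means 100,000–150,000 fluorescent cells per donor. Even if you lost half during sorting, you would have at least ten times the 5,000 you need, so a higher efficiency would gain you little and optimizing would use up your remaining vector.

The fluorescence could in principle come from protein carried over in the vector preparation or from unintegrated vector. Both fade in dividing cultures, however, and a clearly positive population at ten days points to stable expression. Transduction might also favour an unrepresentative subset, or the vector and sorting might impair the cells, but the match to mock cells in phenotype and killing argues against either mattering here.

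Lifeact itself can alter actin dynamics at high expression, and normal killing cannot exclude every subtle kinetic change. Still, killing depends on actin remodelling at the synapse, so you would have tested the relevant function in the very population you intend to film. The modest positive fraction also makes heavy vector loads less likely. What remains is the ordinary limitation of a live actin reporter, which is acceptable in a supporting experiment.

So yes, with those results in all four donors, there is little risk of the transduction letting this experiment down. Go ahead with the procedure as it stands.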